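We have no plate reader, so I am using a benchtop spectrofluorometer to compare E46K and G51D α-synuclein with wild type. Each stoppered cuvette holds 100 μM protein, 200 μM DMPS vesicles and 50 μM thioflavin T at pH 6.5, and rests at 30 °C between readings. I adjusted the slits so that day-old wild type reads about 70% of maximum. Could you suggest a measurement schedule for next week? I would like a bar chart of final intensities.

A level thioflavin T trace on DMPS does not show that α-synuclein has finished changing, whatever vessel holds it. G51D can remain dark for about 200 h, and E46K can climb in stages beyond 300 h. Both may end up at least 50 times as intense as wild type, so next Friday's chart would probably point the wrong way.

Set aside 25 days and measure for a minimum of 17. Read every morning and evening, moving the cuvettes gently, and include 0.01% sodium azide. Before starting, narrow the slits or lower the detector voltage until wild type reads below 1% of maximum, then leave the settings alone. At 70%, late growth would be clipped into a convincing plateau.

Keep parallel samples for circular dichroism at the outset, and for both spectra and electron microscopy around days 8, 17 and 25. Even wild type can gain β-sheet at constant fluorescence.

Replace the bars with full curves on a logarithmic axis, and verify late increases with independently purified protein. Cuvettes may shift the timing, so continue if anything is still climbing.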